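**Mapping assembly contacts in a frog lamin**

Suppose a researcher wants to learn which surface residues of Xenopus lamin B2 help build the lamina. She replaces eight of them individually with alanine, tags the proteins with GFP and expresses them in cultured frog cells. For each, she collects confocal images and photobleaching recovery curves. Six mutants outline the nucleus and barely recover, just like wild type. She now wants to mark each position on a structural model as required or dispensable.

A lamin can stay at the rim because it has polymerized or because its farnesyl group ties it to the membrane. Neither imaging nor bleaching reliably separates these causes, so their agreement cannot establish that a residue is dispensable.

The remedy is to build the whole panel twice, wild type included. One set retains the CaaX motif, while the other has serine in place of the motif's cysteine and cannot be farnesylated. Comparisons are made within each set, using one cell line and similar expression.

At 24 and 48 hours, classify about 200 cells per construct as nuclear or cytoplasmic (at least 75% of the signal in that compartment), or otherwise as mixed. Bleach each compartment separately and calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach).

A mutant that departs from wild type only in the unanchored set probably has a defect for which the anchor compensates. Test its assembly with purified protein, because cytoplasmic accumulation may instead reflect faulty import. Such masking rests on narrow evidence from flies, and the paired panel tests whether it extends to frogs.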